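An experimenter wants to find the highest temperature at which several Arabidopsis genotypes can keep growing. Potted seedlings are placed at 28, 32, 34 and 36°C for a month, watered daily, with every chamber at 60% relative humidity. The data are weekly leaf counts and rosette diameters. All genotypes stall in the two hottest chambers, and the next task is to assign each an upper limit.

Repeat the hottest treatments at 80% relative humidity or higher, logged at plant height, before assigning limits.

Growth reflects water balance as well as temperature. Evaporative demand equals saturation vapor pressure times (1 − RH/100). At 36°C, that gives 5.9 × 0.4 ≈ 2.4 kPa, twice the demand in an ordinary 22°C chamber. Even watered roots may fall behind. At 80%, demand halves, and vegetative growth at 36°C becomes possible. The present data could therefore understate limits by perhaps 4°C.

The mechanism is inferred and the threshold approximate, so compare both humidities at one temperature.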